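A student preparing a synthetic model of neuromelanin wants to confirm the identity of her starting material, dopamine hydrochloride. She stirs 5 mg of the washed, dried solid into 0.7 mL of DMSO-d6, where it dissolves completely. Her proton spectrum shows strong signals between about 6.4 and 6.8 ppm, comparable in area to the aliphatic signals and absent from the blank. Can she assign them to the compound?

Start from the fact that, in a fully relaxed spectrum, peak area is proportional to the number of dissolved protons. Suppose a solid contains mass m of its main material and mass c of a readily soluble impurity. If a fraction f of the main material dissolves, the impurity-to-material ratio in solution is c/(fm). The impurity is therefore enriched by 1/f.

For isolated neuromelanin, f is roughly 0.05, giving about twentyfold enrichment. Loosely associated traces can then mimic pigment, and a blank cannot expose them. That is why its assignments require repeated extraction of the pellet and a diffusion measurement.

Here everything dissolved, so f = 1 and the ratio remains c/m. A trace impurity gives a trace signal, and no pellet exists to extract again. Ordinary assignment is appropriate.

She should exclude the solvent and water peaks, check shifts and splittings against a reference spectrum, and confirm that the aromatic and side-chain CH integrals stand near 3:4. If they agree, she can assign the strong aromatic signals to dopamine from this single spectrum.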